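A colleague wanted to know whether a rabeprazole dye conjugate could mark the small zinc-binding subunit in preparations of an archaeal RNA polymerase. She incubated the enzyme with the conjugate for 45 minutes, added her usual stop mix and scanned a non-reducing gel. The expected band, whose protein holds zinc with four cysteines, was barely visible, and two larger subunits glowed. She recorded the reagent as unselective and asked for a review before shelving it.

This gel cannot establish poor selectivity. Even a probe that reacts only at the zinc site could give this pattern, because its disulfide linkage can be attacked by free cysteines and handed around the enzyme. Nothing in a stop mix sends it back.

She should cap those cysteines beforehand with N-ethylmaleimide (NEM) and cut the labelling time sharply. Zinc protects its ligands fairly well from NEM without preventing their reaction with the conjugate.

For the repeat, she needs enzyme at 0.1 mg/mL with 20 mM freshly dissolved NEM, in Tris-buffered saline at pH 7.5 containing no reducing or chelating agent. After 10 minutes at room temperature, 20 µL of this mixture receives 10 µL of 3 µM conjugate. Non-reducing loading buffer follows 2.5 minutes later. A duplicate reduced after labelling should lose its fluorescence.

How much this helps across proteins is unknown, and an easily alkylated site will not tolerate it. Lanes with 0, 1, 10 and 50 mM NEM will reveal the smallest amount, if any, that produces clean labelling.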